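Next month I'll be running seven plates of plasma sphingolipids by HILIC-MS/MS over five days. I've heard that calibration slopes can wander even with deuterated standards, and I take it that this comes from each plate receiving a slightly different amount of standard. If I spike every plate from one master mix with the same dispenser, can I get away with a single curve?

Wandering slopes arise when the same concentration gives different analyte/standard area ratios at different points in a batch. Unequal spiking is one possible reason, but the response ratio might also change with run time. My master mix addresses only the first. If the slope still rose 20%, my late samples would come out about 20% high.

Nearby calibration helps under either explanation, provided calibrators and samples shift together. That argues for keeping a curve on each plate, with six quality controls (QCs) spread among its samples.

To examine my assumption, I'll reinject sealed aliquots of one calibration series and one pooled QC extract at the beginning, middle and end, then calculate the QCs from both the first and the nearest curve. Steady reinjections alongside differing plates would point toward preparation. Moving slopes with steady QCs would make me suspect the calibrators.

I'll use the master mix and still prepare all seven curves. I'll settle for one only if slopes and QC ratios remain within replicate scatter across plates. If they shift together, each sample gets its nearest curve.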